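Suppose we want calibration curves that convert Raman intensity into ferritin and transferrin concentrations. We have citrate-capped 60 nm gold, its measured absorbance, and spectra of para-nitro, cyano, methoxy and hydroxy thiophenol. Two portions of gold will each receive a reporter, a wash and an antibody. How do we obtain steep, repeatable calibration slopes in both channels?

Each slope depends on how many dispersed tags are available to bind, so begin with what determines that number.

Gold particles attract one another and remain separate because their negative charges repel. A binding thiol displaces charged citrate. Survival therefore depends on the charge left after coating, which neither band position nor hydrophilicity predicts.

Now suppose the reporter binds partly as charged thiolate and partly as neutral thiol. In solution, their ratio is 10^(pH − pKa). The Hammett relation gives pKa = pKa(unsubstituted) − ρσp, with ρ positive. A higher substituent constant σp thus means more thiolate and plausibly more surface charge. This mechanism is unproven, although stability does follow that order.

It follows that we should shortlist by σp and then choose by spectrum. Methoxy (−0.27) and hydroxy (−0.37) will lose most or all of the gold. Nitro (0.78) and cyano (0.66) preserve it and have separate bands at 1336 and 2225 cm⁻¹.

Before conjugating and calibrating, confirm that each centrifuged, resuspended batch matches identically handled uncoated gold in absorbance near 539 nm.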